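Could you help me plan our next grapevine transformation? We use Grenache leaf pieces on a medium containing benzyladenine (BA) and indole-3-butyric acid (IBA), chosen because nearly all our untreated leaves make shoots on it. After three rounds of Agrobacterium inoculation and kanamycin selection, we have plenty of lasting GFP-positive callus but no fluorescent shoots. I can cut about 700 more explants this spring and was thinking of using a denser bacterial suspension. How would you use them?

Spend them on a new hormone screen using inoculated leaves under selection, with indole-3-acetic acid (IAA) replacing IBA. Lasting fluorescence shows that DNA is arriving. However, infected cells under selection may need different hormones from untreated leaves, and extra IBA may not substitute for another auxin.

1. Give 200 explants each to 0.3, 0.4 and 0.5 mg/L IAA, all with 2.5 mg/L BA. Put the remaining 100 on your present medium. Coarser steps could miss the response.
2. Divide every treatment among infection batches and at least four plates.
3. Keep each explant on its assigned hormones from preculture through shoot formation.
4. After co-cultivation, wash with timentin and culture with 150 mg/L timentin and 50 mg/L kanamycin, transferring fortnightly. Check that this suppresses a few uninoculated leaves.
5. Choose the medium giving the most independent GFP-positive shoots per inoculated explant.

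Confirm rooted plants by transgene PCR, negative vir PCR and Southern blotting, expecting about 2% of explants at best to yield one. These doses have thin support from one cultivar, so widen the screen if Grenache does not respond.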